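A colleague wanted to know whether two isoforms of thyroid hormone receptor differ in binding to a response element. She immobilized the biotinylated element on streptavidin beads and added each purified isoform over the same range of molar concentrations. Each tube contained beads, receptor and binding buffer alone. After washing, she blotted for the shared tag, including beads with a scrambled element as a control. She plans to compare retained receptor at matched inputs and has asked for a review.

Her comparison is sound. Matched inputs can mislead when a DNA-bound factor is used to capture coactivators from extract, because recovery can peak and then fall as factor is added, at a different input for each isoform. That assay calls for titrating each isoform against recovery of a known coactivator. Her tubes, however, contain no extract or coactivator, and she measures the receptor itself, so there is no recruitment for excess receptor to suppress. She should subtract the scrambled-element background and compare the isoforms at equal molar inputs, as planned.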